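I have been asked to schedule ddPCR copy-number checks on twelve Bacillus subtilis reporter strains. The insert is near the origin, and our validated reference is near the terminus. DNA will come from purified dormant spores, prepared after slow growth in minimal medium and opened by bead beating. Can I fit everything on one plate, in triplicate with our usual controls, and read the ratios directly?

Reading ratios directly assumes that these loci are equally abundant, and I might be tempted to justify that with a fork speed measured under other conditions. Borrowed constants pull predictions toward their source, as when CT software tuned for iodine overcorrects calcium for body size. Indeed, a bacterium doubling every 44 hours can show 1.3–1.7 for one origin-proximal copy against the terminus, probably because its replication is slow too.

That error needs partly copied chromosomes, however, and my DNA comes from dormant spores. Their replication has finished, so origin and terminus are equally represented whatever the earlier fork speed was.

I will book one plate, with 36 sample wells plus the usual controls, and keep the validated reference. For each channel I will calculate −ln(negative droplets/total droplets), then divide insert by reference, reading about 1 as one copy and about 2 as two.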